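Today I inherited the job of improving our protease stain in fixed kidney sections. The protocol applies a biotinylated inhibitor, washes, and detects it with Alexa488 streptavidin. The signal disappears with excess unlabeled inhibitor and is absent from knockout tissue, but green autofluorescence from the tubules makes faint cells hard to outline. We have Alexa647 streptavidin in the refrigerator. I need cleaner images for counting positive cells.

Most people would simply switch to far red, and here I agree. I would hesitate if the dye were joined directly to the inhibitor, where it acts as part of the ligand and a swap can destroy binding in fixed tissue. Our dye rides on streptavidin, a large protein added afterward. The molecule that binds the protease remains the same biotinylated inhibitor that already works in these sections. I will use Alexa647 streptavidin, titrate it for contrast, carry along our usual competition and knockout controls, and count the cells.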